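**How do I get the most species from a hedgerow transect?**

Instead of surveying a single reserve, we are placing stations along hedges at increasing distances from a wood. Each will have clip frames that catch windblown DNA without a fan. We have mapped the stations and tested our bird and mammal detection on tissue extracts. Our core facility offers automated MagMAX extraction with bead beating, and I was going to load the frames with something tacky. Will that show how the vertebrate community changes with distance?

**Accepted answer**

You risk lists too sparse to show a gradient. Extra grip doesn't mean extra usable DNA. Adhesive plate seals bring stubborn off-target PCR products, while paraffin gauze at best finds around half of what dry cotton can. Cotton's lead relies on DNeasy Blood & Tissue, however, so decline the bead-beating service.

Give each station thirteen or more sterile cotton gauze pieces, about 7.5 cm square, on decontaminated steel mounts that admit falling and drifting particles. Leave them for 48 hours and keep them at −20°C afterwards. Put whole pieces through DNeasy with a one-hour lysis and two 50 µL elutions, the first after a five-minute soak. Use general vertebrate primers plus mammal primers with a human blocker, optimize from 40 cycles, and pool triplicates.

Analyze wild taxa per collector apart from farm animals, and check each station's accumulation curve before interpreting differences.

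These expectations aren't widely validated, and frame design could shift them. You can check by pairing equal-sized materials at one station and drawing lots for the extraction kit.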